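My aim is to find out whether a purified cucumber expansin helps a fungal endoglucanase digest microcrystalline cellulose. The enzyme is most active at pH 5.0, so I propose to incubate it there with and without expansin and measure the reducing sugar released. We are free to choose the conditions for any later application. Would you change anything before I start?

Run the comparison at pH 4.0, 5.0 and 6.0, with triplicate expansin and matched expansin-free tubes at each. An optimum can conceal enhancement: the expansin EXLX1 stimulates cellulose grafting by Equisetum hetero-trans-β-glucanase on both sides of that enzyme's optimum, but insignificantly at it. This is not established for your pair, but the extra tubes are cheap. Keep sugar release linear, subtract blanks, and report each pH's difference alongside its ratio, which a low baseline inflates. Pursue the expansin wherever it clearly outperforms its own control.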